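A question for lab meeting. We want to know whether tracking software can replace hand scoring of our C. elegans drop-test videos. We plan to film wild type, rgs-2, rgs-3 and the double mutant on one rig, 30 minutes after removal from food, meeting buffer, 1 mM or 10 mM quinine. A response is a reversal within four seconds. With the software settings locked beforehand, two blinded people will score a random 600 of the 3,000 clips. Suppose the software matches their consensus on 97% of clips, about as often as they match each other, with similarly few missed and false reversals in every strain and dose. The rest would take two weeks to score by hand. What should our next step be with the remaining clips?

The software calls a reversal from the movement of a shape in the image, so the first thing to consider is what else moves that way. The arriving drop could push the worm or distort its outline, a deep bend could swap the assigned head and tail, and glare could hide a short backward movement. Any of these could add or conceal a response.

Those errors would be most damaging if they followed genotype or dose. A mutant that moves sluggishly or bends unusually might be harder to track, and strong quinine might provoke more coiling. An overall agreement of 97% could hide such a pocket of failure. But you have looked at missed and false reversals separately, and both are similarly rare in every strain and dose. With about fifty clips per combination, a small uneven error remains possible, but a large one is unlikely.

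Could the people and the software be wrong together? Both will count a spontaneous reversal within four seconds, but that meets your definition, and the buffer drops provide the baseline. Both could miss a movement too slight for the camera, but hand scoring the same videos would not recover it. Neither concern favors human scoring.

I would also ask whether the 600 clips flatter the software. The settings were locked beforehand, so it was not tuned to those answers, and the scorers were blinded. The clips were drawn at random from the very collection you want scored, all from one rig, so the remainder should behave much the same. You would expect roughly seventy disagreements among them, about as many as between two people. Two weeks of hand scoring would probably just exchange one small set of debatable calls for another.

Run the software on the remaining 2,400 clips with the settings unchanged, use its calls for all 3,000 in the analysis, and report the validation alongside the results. I am confident that this is sound for these videos, and I would do no further hand scoring.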